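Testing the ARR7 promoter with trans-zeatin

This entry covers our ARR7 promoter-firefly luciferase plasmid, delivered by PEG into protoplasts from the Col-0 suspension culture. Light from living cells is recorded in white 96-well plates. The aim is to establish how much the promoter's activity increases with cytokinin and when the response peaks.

1. Finish transfection washes by 09:00 and hold the cells near 25°C. Book the reader for that afternoon. Waiting until tomorrow gives more light but can conceal most of the induction, probably beneath luciferase produced without hormone.
2. At 15:00, distribute each transfection among at least four mock and four treatment wells, so both groups share the same DNA uptake. Bring D-luciferin to 200 µM.
3. Read at 5-minute intervals for an hour to verify that the groups start alike.
4. At 16:00, add 1 µM trans-zeatin or solvent and restart promptly, since fast promoters peak within roughly 1 to 2 hours. Collect up to 10 hours of data.
5. Integrate the post-treatment traces. Give both the treated/mock ratio and the treated-minus-mock difference, because background pulls the ratio toward one.
6. On first using this construct, try rests of 4, 6 and 8 hours alongside overnight, since the six-hour recommendation comes from a single culture. Keep whichever separates the groups best relative to replicate scatter, even if it is dimmer.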